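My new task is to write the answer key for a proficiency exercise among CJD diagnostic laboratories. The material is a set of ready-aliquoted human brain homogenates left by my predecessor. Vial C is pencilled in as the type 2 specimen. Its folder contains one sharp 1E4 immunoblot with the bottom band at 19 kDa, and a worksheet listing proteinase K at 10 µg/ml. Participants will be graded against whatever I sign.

The pairing of 1E4 with just 10 µg/ml stops me. Under those conditions, type 1 can mimic the smaller type 2 fragment, as can abnormal PrP that is mostly protease-sensitive. Participants digesting stringently might correctly find 21 kDa, or nothing, and I would fail them. I can't list C as type 2 even provisionally.

What I need is the band that outlasts 25 µg/ml. I'll give matched portions 0, 5, 10, 25, 50 or 100 µg/ml for sixty minutes at 37 °C, then run one blot for 1E4 and another for 3F4. Independently typed specimens and non-CJD brain get identical treatment. Support for this artifact is scant, so those lanes must set my cutoff. I want both known types at their proper sizes and the negative empty, which I expect from 50 onward.

C qualifies if 19 kDa alone remains there with both antibodies. A switch to 21 kDa supports type 1, while survival of both suggests a mixture. If nothing remains, I'll withdraw the vial for further investigation.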